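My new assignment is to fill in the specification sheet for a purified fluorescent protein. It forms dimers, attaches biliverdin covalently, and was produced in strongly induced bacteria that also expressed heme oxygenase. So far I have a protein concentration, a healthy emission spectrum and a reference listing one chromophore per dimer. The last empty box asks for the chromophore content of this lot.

I cannot copy the reference, because loading can shift with expression level. Strong induction probably overwhelms the biliverdin supply, so I anticipate mostly empty chains despite the glow. I will obtain denaturing intact-protein LC-MS covering both forms, about 583 Da apart, and enter 2 × holo/(apo + holo) per dimer, assuming similar ionization. If we need more, I will first cut the inducer tenfold, then incubate that product with tenfold excess biliverdin and repurify. Nearly two per dimer may be reachable, but proteins differ, so I will remeasure after each step.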